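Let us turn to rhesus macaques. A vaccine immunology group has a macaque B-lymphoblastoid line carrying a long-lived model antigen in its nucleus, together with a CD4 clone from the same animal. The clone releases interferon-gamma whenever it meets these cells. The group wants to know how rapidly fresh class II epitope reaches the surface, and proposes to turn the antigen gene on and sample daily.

That clock would include days of protein accumulation. Instead, take cells already presenting and wipe their display. Even class II can be cleared by citrate/phosphate buffer, pH 3.1, for twenty minutes on ice, leaving cells able to present again. Neutralise, wash, reculture, and fix samples at intervals. Divide their T cell response by that of untreated cells, subtracting antigen-negative background from both. The rise measures replenishment. The evidence comes from a few epitopes in human lines, so first check that macaque cells survive, start near zero, and still present added peptide.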